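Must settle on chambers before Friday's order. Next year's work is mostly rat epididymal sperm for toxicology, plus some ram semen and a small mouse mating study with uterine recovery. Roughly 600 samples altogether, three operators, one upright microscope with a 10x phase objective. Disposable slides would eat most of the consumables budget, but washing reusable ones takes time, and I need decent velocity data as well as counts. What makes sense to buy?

Buy reusable 100 µm chambers for the rodent work and a small stock of disposable 20 µm slides for the ram semen. Rat sperm are nearly 200 µm long and need depth to swim normally, so shallow chambers distort their velocities. Ram sperm are better held in one focal plane, and using disposables only for them keeps the cost down.

I'd order six reusable chambers, two per operator, so that one dries and warms while the other is in use, plus spare covers. Choose a design with fixed depth, and confirm that it fits your warm stage and the objective's working distance. For the ram work, buy multichamber slides, allowing two loadings per sample and 20% extra.

Use 100 µm disposables for the mouse uterine samples, since mucus and plug debris are awkward to wash off. Ejaculated mouse sperm often stick to glass by their heads even with BSA, lowering measured velocity, so try a few chambers with a fresh uterine sample before buying a box. As a fallback, order plain slides, coverslips and 100 µm spacers, coat both faces with a dried film of 0.5 to 1% agarose, and test those the same way.

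Do the counts separately on immobilised sperm in an improved Neubauer haemocytometer. It is cheap, more trustworthy for concentration than a motility chamber, and lets you count later in the day.

Washing takes a couple of minutes if done immediately with mild detergent and plenty of deionised water. Dry completely, because residual detergent or water damages sperm. If even that is too slow, disposable flat glass capillaries of 100 µm internal depth are an established alternative for rat sperm and worth pricing before Friday. For a GLP study, disposables may also justify their cost by simplifying carryover checks.

Your 10x objective will work, although fast rat sperm leave the field quickly, so a 0.5x camera adapter may help. Record at 37°C and at least 60 frames per second, with rodent samples around 1 to 2 million/mL and ram around 20 to 30 million/mL. Keep one chamber type throughout each study, because switching can shift velocities enough to resemble a treatment effect.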